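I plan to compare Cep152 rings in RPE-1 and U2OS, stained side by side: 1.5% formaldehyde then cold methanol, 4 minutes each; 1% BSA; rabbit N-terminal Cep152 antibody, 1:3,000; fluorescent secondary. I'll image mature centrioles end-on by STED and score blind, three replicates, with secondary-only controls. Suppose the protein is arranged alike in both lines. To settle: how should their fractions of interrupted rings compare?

If I imagine ending up with a false difference between the lines despite clean secondary-only controls, my first suspect is missing signal, which those controls cannot detect. The N-terminal region of Cep152 binds partners such as Plk4, so a partner or a fixation crosslink could hide the epitope and make a complete ring look interrupted. To distort this comparison, though, masking would have to cover a resolvable arc and do so more often in one line. Both are human, with the same target arranged alike and the same brief fixation followed by methanol. Masking could raise both fractions, but I have no particular reason to expect a substantial difference.

My other suspect is patchy labelling at 1:3,000, with dim stretches scored as gaps. That dilution is not inherently too low, and side-by-side staining exposes both lines to the same antibody concentration. One line would need appreciably dimmer rings or higher background for many more to cross the scoring threshold. That seems unlikely with similarly arranged protein, and it would be visible in the intensities of the images already being collected.

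I therefore expect similar fractions of interrupted rings in RPE-1 and U2OS, within sampling error, using the same imaging settings and definition of a gap. I can't predict the shared percentage from these details, and agreement would not by itself prove that every gap lacks Cep152, but the comparison should hold as planned.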